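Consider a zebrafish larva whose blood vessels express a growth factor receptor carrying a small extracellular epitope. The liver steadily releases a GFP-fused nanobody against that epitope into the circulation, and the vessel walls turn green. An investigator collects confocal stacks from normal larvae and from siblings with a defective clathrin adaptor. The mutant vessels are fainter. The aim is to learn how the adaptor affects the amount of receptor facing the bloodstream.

Faint vessels need not display less receptor. Because the label is always available, each receptor that surfaces can collect it and carry it inward. Endosomes may therefore supply most of the light, even though acid and proteases act on their contents.

At steady state, total fluorescence equals S(1 + kT), where S is surface fluorescence, k is the internalization rate constant, and T is the effective lifetime of internal fluorescence. Suppose kT is 4. Abolishing uptake then dims the vessel unless surface signal rises at least fivefold.

Begin by locating the signal in normal larvae. Subtract background, sum punctate and diffuse green separately, and compare them. Since membrane clusters also look punctate, check overlap with AP-2 for coated pits and Rab7 for late endosomes. Next, measure total green and puncta density in both genotypes. If endosomes dominate and both measures fall, suspect reduced uptake, and assess surface abundance separately with an extracellular pHluorin tag.

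Such surface-selective readouts may brighten when uptake stops, as may receptors whose signal is mainly on the membrane. Evidence for dimming is narrow, so verify the balance in your own tissue.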